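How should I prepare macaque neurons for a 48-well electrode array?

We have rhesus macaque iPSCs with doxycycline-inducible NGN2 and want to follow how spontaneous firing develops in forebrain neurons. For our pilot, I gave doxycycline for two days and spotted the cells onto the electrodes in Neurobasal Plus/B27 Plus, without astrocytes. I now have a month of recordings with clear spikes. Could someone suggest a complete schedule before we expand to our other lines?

Make two changes: pattern before doxycycline, and keep Plus away for the first week after replating. NGN2 alone gives little forebrain identity, and immediate Plus pushes even patterned neurons toward a posterior fate. They fire regardless, so your pilot cannot tell you what you made. Retinoids in the supplement are suspected, though unproven.

1. Pattern for six days with 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2, using E6 on the first day and N2B27 afterward. Do not substitute XAV939, which lets neural crest through. Confirm PAX6 and FOXG1 with little SOX10.
2. Wash, then induce with 2 µg/mL doxycycline for two days.
3. Replate in **standard Neurobasal with B27 without vitamin A**, your maturation additives, doxycycline, 10 µM Y-27632 and 500 nM RO4929097. Spot 30,000 cells with dilute Matrigel onto each well's PEI-coated electrodes. Call this day 0.
4. On day 2, replace 70% with the same medium.
5. On day 5, apply 1 µg/mL mitomycin C for one hour, then replace fully with retinoid-free medium containing 100 nM RO4929097.
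6. **On day 7, switch to Neurobasal Plus/B27 Plus**, which now supports firing with little effect on identity. Change half every four to five days.
7. On day 14, check for widespread FOXG1 and TBR1 with low HOXA1 and PRPH. Do not rely on CUX1/2 or BRN2, which unpatterned NGN2 neurons also express.

In human cultures without astrocytes, expect firing from about two and a half weeks and a peak near six. Allow about seven for network bursts.

This schedule rests on a few human lines in one laboratory and supports telencephalic identity more firmly than cortical identity. Macaque timing may differ, so compare those markers in sister wells given immediate, delayed or no Plus before expanding.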